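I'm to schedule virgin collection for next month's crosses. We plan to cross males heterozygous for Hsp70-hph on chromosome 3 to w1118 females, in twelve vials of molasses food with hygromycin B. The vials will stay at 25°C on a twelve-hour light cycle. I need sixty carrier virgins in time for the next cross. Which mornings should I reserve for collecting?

Any calendar assumes that the carriers live, and their survival here rests on an inducible gene that gets no inducing signal. Background output from such a promoter may satisfy one enzyme's task and fall short for another's. A lab can get used to the leak being enough without noticing that it depends on it.

With Hsp70, the leak can cover G418, puromycin and blasticidin while leaving hph carriers unprotected, probably because too little enzyme is made. I could reserve a week of mornings, collect hardly anything, and blame the parents' fertility.

The first bookings must therefore be for the water bath. With setup as day 0, the vials get 30 minutes at 37°C, three-quarters submerged, on days 1, 3, 5 and 7, after which the parents come out. The need varies by insertion, so I'll first pilot the cross and w1118 alone across doses and vehicle, heated and unheated, four vials each. I want the lowest dose that kills all non-carriers without appreciable carrier loss. Counting that pilot through day 21 will tell me which mornings to reserve.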